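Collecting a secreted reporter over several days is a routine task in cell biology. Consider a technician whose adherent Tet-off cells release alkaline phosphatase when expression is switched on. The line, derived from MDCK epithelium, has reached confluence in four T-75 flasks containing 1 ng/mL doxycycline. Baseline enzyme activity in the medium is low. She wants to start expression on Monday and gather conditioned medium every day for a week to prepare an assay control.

The conventional washout suits these flasks. Before choosing it, however, consider how well the cells hold on to the plastic. Tet-off producers derived from 293T attach weakly. When they are grown in about 1 ng/mL doxycycline, medium changes alone induce them, and rinsing tends to give a smaller, more erratic yield over the week, probably because it disturbs the layer. The technician's cells are MDCK, which form a tightly anchored sheet that is slow to lift even in trypsin. Ordinary rinsing will not dislodge them, so she can clear the repressor in the normal way.

First, warm the complete medium and some phosphate-buffered saline containing calcium and magnesium. These ions help preserve epithelial junctions. Use serum tested for the absence of tetracyclines, since contaminated serum would restore repression.

Next, aspirate each flask, add 10 mL of the saline, rock it across the surface, and aspirate again. Repeat the rinse once. Add 15 mL of doxycycline-free medium immediately, so that the cells do not dry, and return the flasks to the incubator. At each exchange, the fraction of dissolved drug remaining equals the leftover volume divided by the sum of the leftover and added volumes. Two rinses and a refill therefore leave a negligible amount in solution, although some may still emerge from the cells.

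Replace the medium after 24 hours, which removes that released drug, and then daily. Clarify each collection by centrifugation, note its volume, and assay a sample against a medium blank. Inspect the sheet under the microscope at each feeding.

Finally, multiply activity per milliliter by volume for each day and add the products to obtain the output of each flask. Pool the collections that are active enough to serve as the control.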